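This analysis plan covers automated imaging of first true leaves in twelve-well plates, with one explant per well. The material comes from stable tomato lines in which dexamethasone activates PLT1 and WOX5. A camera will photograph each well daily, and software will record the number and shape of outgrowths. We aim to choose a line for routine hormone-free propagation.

Lines will be ranked by cotyledonary embryos and rooted plants per explant. Total outgrowth counts would mislead, because dexamethasone throughout the medium produces abundant structures that remain globular. Wells will therefore contain inducer-free medium, and each leaf will carry on its upper surface an alginate bead loaded with 10 µM dexamethasone. We expect fewer embryos, but ones capable of becoming plants once harvested at the cotyledonary stage and grown without inducer. Since this expectation rests on qualitative evidence, reference wells will receive solvent-only beads or dexamethasone medium.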